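How many things are inside one peak or band?

On a pulsed-field gel, a large circular plasmid stays in the well until a nuclease opens it. It can then migrate onto the band of a similarly sized linear plasmid. Treated and untreated lanes each show one band, and the bacterium is credited with one plasmid too few.

In mass spectra of natural organic mixtures, ions of almost equal mass blend into a smooth peak. Software that ignores phosphorus and halogens gives it one formula, and any ions containing those elements go uncounted. In each case, a tidy signal conceals components that the measurement cannot separate.

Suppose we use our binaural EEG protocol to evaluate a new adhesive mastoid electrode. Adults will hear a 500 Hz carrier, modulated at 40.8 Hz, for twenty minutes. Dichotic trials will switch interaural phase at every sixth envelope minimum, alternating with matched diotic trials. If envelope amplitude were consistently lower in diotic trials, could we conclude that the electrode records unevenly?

This verdict would rest on a single bin, with two periodic processes running. A bin, like a band, combines its contents without listing them. The envelope response corresponds to the known plasmid or assigned formula. The uncounted component is the sixth harmonic of the 6.8 Hz switching response, and it probably lifts the dichotic reading. A good electrode could be failed as a result.

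Expect a modest dichotic excess at this rate, even though isolated phase changes can suppress the response. It does not establish an electrode fault. Proceed as follows.

1. Use epochs of whole switching cycles, and average complex spectra before taking magnitudes.
2. Compare dichotic peaks at 34.0 and 47.6 Hz with the difference between conditions. Similar sizes make overlap plausible.
3. Do not subtract those peaks. Unlike DNA staining, oscillations combine according to phase.
4. Assess the electrode from nonharmonic noise bins and artifact rejection rates.
5. If an envelope comparison is required, run it at 81.6 Hz, switching at every twelfth minimum. The harmonics have faded there, so it is a safer test.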